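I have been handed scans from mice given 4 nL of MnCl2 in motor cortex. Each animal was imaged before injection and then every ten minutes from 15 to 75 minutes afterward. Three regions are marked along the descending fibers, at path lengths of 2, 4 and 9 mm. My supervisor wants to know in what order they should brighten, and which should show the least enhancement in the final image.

Distance would mislead me if I were comparing 6 h with 24 h. By then manganese has reached even the brainstem, and direct targets can fade as the injection site empties. But this series ends at 75 minutes, while the tracer is still advancing, so ranking by distance is appropriate.

Dividing each length by roughly 5 mm/h gives arrivals near 25, 50 and 110 minutes. That speed comes from optic nerve, so the times are approximate. I will predict brightening from nearest to farthest, with little or no enhancement at 9 mm.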